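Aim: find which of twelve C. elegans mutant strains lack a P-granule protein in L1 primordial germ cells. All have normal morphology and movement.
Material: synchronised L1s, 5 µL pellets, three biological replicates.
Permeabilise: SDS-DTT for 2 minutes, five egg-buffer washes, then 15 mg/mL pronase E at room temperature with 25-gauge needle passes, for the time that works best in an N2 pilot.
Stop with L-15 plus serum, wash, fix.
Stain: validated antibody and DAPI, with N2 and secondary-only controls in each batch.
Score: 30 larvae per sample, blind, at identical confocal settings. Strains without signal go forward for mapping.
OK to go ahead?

Your hits are defined by absent staining, so anything that keeps antibody out of a larva, or destroys the antigen, will look like the phenotype you want. That makes the permeabilisation the step to worry about.

SDS-DTT followed by strong pronase, needle passes and a serum stop is essentially a procedure for dissociating live larvae into cells. Pushed far enough, it leaves you no larvae in which to find Z2 and Z3. Stopped early, it leaves a mixture of opened and sealed animals, and choosing 30 intact ones would favour those least accessible to antibody. Because fixation comes afterwards, P granules also have time to disperse in stressed or damaged cells.

An N2 pilot might find a workable interval, but that interval need not transfer to twelve mutants. Cuticle composition and sensitivity to reduction or protease can differ without any visible change in shape or movement. A resistant strain could then come out negative in all three replicates while containing a normal amount of protein.

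The existing controls would miss this. N2 shows that the antibody and batch worked on N2, and secondary-only samples measure background. DAPI is small enough to enter where an antibody cannot, so stained nuclei do not establish access. Blinding and fixed confocal settings protect the scoring, but cannot recover signal lost during preparation. The cost would be mapping a cuticle difference.

I would replace the digestion with freeze-cracking and immediate methanol fixation, which opens larvae mechanically and depends less on cuticle chemistry. Since cracking is also uneven, co-stain with an antibody from another host species against an intracellular antigen independent of P granules, such as a core histone. Score only larvae whose Z2 and Z3 show that control signal. Where it fails, repeat the preparation and leave the strain uncalled. Where it is present and your protein is consistently absent, send the strain for mapping.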